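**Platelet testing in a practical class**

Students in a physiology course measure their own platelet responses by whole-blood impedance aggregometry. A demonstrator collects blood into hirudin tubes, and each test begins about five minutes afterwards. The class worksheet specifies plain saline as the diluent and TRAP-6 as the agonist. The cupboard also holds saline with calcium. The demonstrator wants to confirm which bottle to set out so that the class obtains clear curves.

Plain 154 mM NaCl is correct, as the worksheet says. Sample age can reverse the choice of diluent when blood is citrated: added calcium helps after 30 minutes of rest, but appears to give a weaker TRAP response than plain saline at five minutes. These tubes contain hirudin, which inhibits thrombin without binding calcium, so there is no calcium to replace and that choice does not arise. Hirudin with saline generally gives strong responses, only slightly lower when fresh. The class should proceed as written, keeping and recording a consistent delay.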